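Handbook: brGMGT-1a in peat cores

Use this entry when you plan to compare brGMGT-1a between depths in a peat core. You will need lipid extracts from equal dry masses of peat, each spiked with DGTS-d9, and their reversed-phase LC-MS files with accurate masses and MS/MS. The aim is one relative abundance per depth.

1. Record when brGDGT-1a elutes (m/z 1022.010), as this is your landmark. A window of about 3 ppm guards against a nearby brGMGT-1a isotope peak.

2. Search m/z 1019.994 in the following minute first. With marine particles on one reversed-phase method, the target is a double peak about 0.4 and 0.7 minutes past the landmark. Copying the isoprenoid GMGTs, which emerge a few minutes before their unbridged forms, would miss it there.

3. Continue through the whole trace, because the position in peat extracts has yet to be established.

4. Match each candidate to published MS/MS spectra, since mass cannot distinguish brGMGT-1a from brGDGT-1b. Adopt the retention times of your confirmed peaks.

5. If none is convincing, run a known positive extract, so that you can tell absence from failure to find the compound.

6. Add up every confirmed peak, so that half of a pair is not lost, and normalise to DGTS-d9. Plot these values against depth to show where this lipid rises and falls.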